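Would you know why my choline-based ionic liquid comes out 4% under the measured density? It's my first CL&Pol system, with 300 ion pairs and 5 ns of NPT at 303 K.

My first suspect is the Lennard-Jones scaling, since CL&Pol usually gets within about 2%. I'd check these in order:

- The scaling may be incomplete or applied twice. Regenerate the pair coefficients, running scaleLJ once with the right fragments. Check whether you included the optional 0.985 sigma factor, which can raise density by a few percent.
- The box may still be shrinking, as choline salts are often very viscous. If successive 1 ns averages climb, anneal at 400 K for 2 to 5 ns, cool and run another 10 ns.
- The run settings may be off. Use a Drude-aware thermostat and barostat, confirm atoms at 303 K and Drudes near 1 K, and use a 12 Å cutoff with tail corrections, whose omission lowers density.
- The hydroxyl interactions may be unbalanced. Its hydrogen needs Tang-Toennies damping (coul/tt in LAMMPS) alongside the usual Thole damping.

Plot density against time first, since a flat trace points to parameters or settings. Then run the same liquid with fixed-charge CL&P. If that matches experiment, look at the Drude conversion. If both are low, check the parent parameters and the measured sample's water content. As a last resort, adjust the sigma between the hydroxyl oxygen and the anion against ab initio or diffraction distances.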